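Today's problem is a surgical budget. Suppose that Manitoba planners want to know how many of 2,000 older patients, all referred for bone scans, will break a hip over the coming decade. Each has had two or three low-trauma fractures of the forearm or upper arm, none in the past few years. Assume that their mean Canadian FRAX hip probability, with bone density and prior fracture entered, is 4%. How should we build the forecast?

Straight multiplication gives 80 patients, and that would leave the budget short. In Manitoba referrals with at least two fractures, all over two years old, hip fracture incidence runs about 70% above FRAX's prediction, probably because its yes/no question ignores number and site. Multiply the hip probability by 1.7, giving 6.8%, or roughly 136 patients. If you also cost major osteoporotic fractures, multiply that probability by 1.3. Planners in another province should check calibration by fracture history first. Here, allow a margin for the hip factor's imprecision and budget around 136.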